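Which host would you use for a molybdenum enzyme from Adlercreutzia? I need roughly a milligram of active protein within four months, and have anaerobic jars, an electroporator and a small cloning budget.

I would use Gordonibacter urolithinfaciens, assuming yours is a DMSO reductase family enzyme such as a catechol dehydroxylase. It belongs to the same family as Adlercreutzia, can be electroporated, and can make active enzymes of this type, which usually fail in E. coli. A milligram is plausible, though yield depends on the enzyme.

- In month one, request the strain, cumate-inducible shuttle vector and protocol from Emily Balskus's lab, as paperwork may be your slowest step. Clone the catalytic gene with its partner subunits and any adjacent chaperone. If it resembles an Eggerthella catechol dehydroxylase, take the whole cluster, including any shared accessory genes at the end of a tandem array, and keep them all transcribed. Those enzymes can need even hypothetical and helicase-domain genes in this host. Yours may differ, but trim only once you have activity. Try two His-tag placements, avoiding the N terminus if there is a Tat signal.
- In month two, transform and test 50 mL cultures at 37 °C in prereduced BHI with about 10 mM formate. Titrate cumate from roughly 10 to 250 µM, and choose by whole-cell activity against an empty-vector control.
- In month three, purify from one liter and scale from that yield, allowing for 5 to 10 liters. Use the jars for plates and sealed, pressure-safe bottles for broth. This leaves a month for repeats.

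Your main risk is oxygen during purification. Expose some active lysate to air for two hours on ice and compare it with an anoxic portion. If activity drops, borrow a glovebox for a few days. Assay the membrane fraction too, since an anchored complex will need a mild detergent such as DDM. Include about 100 µM molybdate during growth, and avoid tungstate, which competes with it.

The best fallback is purification from substrate-induced Adlercreutzia itself, which gives you properly matured enzyme at the cost of more culture and several columns. I would switch if you have no recombinant activity by week eight. E. coli deserves a cheap parallel trial only if a close homolog has worked there. If the sequence instead places your enzyme in the xanthine oxidase family, consider Rhodococcus erythropolis, which makes the cytosine dinucleotide cofactor many of those need.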